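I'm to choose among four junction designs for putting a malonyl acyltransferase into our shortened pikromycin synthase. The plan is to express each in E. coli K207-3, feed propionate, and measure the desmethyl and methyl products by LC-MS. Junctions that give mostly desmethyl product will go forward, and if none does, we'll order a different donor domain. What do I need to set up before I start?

I should give the host MatC and MatB and feed it malonate before I rule out any junction or the donor. On propionate alone, K207-3 can supply so little malonyl-CoA that a usable domain gives roughly 20 to 30 times more methyl than desmethyl product. At some swap positions it may give nothing detectable. Our selection rule would count both outcomes as failures.

First, I'll integrate Rhizobium trifolii matC, which encodes the malonate importer, and matB, which encodes the malonyl-CoA ligase, under lacUV5 downstream of ompW. Native malonyl-CoA synthesis stays intact. There is no need to delete bioH and withhold biotin, and propionyl-CoA carboxylase needs biotin to supply the other modules.

Next, I'll put all four constructs into that host, dilute overnight cultures 1:100 into EZ-rich medium, and grow them at 37 °C to an OD600 of about 0.6. After cooling to 18 °C, every flask gets 0.1 mM IPTG and 20 mM propionate. Three flasks per junction also get 20 mM disodium malonate at neutral pH, and three go without. After six days of shaking, I'll measure both products by LC-MS and record their titres and molar ratio with the host and feed.

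The ratio can move over a hundredfold toward desmethyl product, though I should expect only about 1 mg/L of it. That shift is established for just one domain at two positions, so the paired flasks will tell me how our junctions respond.

If desmethyl titre and ratio both rise, I'll keep supplementing. If the only change is less methyl product, I'll examine growth and methylmalonyl-CoA supply. If nothing moves, I'll measure malonyl-CoA by LC-MS or the RppA reporter. A raised pool sends me to the enzyme, and an unchanged pool means adjusting MatBC expression or the malonate dose.

Then I'll rank the junctions by their supplemented titres and ratios.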